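In BONCAT of Southern Ocean prokaryotes labelled with 20 nM homopropargylglycine (HPG), a standard azide kit detects about half as many active cells as a picolyl azide kit with copper protectant. Standard azide therefore makes these communities look much less active than they are. Copper chelation by the picolyl group is the likely reason, but the protectant or other kit differences could contribute, so adopt the whole formulation. Doubling copper or standard azide brings no clear gain.

Click wedges of filters carrying fixed cells in 300 µl of kit mixture with 10 µM Alexa Fluor 488 picolyl azide and a 2:1 CuSO4/protectant mix (2 mM copper), for 30 minutes in darkness at room temperature. Combined with gelatine transfer, this typically brings active fractions within a few percentage points of microautoradiography, although some undercounting may remain below 2000 m.

Keep background low too, since it probably masks faint cells. In aged Atlantic seawater on white polycarbonate, embedding in agarose before clicking doubles background, for unknown reasons. Click unembedded filters, a cheap precaution for other samples as well. If CARD-FISH follows, check on a spare clicked wedge that the signal survives embedding and hybridisation, trying 0.1% agarose first. Embedding first remains right without a click reaction.

In the same seawater, transferring cells to glass cuts background about threefold. For faint samples, dry the filter cell-side down on a slide coated with 3% gelatine, then peel it off. In aged Adriatic seawater, gelatine recovers about nine-tenths of cells from embedded, unclicked filters, whereas freeze transfer loses roughly half to two-thirds. Check recovery by counting before and after, and inspect the peeled filter, since fragments may inflate counts.

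Image samples and controls killed before HPG addition at one fixed exposure. One workable scheme uses two seconds, at least 800 DAPI-stained cells per replicate and a threshold leaving under 2% of killed cells positive.

Standard azide on the membrane is enough if you only need to show that some cells are active and they already stand clearly above killed controls. For other dyes, membranes, home-made mixtures or methionine-rich samples, compare your usual protocol with this one on wedges of one live and one killed filter. Keep changes that raise the positive fraction, against each protocol's own killed-control threshold, without substantial cell loss.

To count active cells in low-activity seawater, click unembedded filters with the complete picolyl azide and copper protectant mixture, then transfer the cells to gelatine-coated slides.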